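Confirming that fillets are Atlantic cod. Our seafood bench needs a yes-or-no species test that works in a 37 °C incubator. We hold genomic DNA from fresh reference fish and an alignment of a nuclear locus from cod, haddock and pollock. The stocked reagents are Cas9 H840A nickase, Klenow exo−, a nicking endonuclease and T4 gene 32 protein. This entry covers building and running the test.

1. Select guides on opposite strands, 100–250 bp apart, with outward PAMs, so that copying runs inward. Put a cod-specific base at a required PAM position or the adjacent protospacer position, since differences two to five bases away discriminate poorly.
2. Start each primer with a 5′ tail containing the nicking site, which allows repeated synthesis.
3. Follow with about 16 bases complementary to the exposed flap, from protospacer position 16 to position 1, the PAM-distal end. A Tm of 40–56 °C serves, so spend little effort here.
4. Continue along that strand past position 1 until this 3′ overhang, entered alone, has a nearest-neighbor Tm above 50 °C. Allow 15–25 bases. This step decides whether amplification becomes exponential. Cas9 seems to remain bound and block the oncoming polymerase, leaving first-round strands without the opposite flap sequence. Only the overhang can anneal to them, and gene 32 protein makes that duplex less stable. An overall Tm can be misleading by tens of degrees.
5. Draw both first-round strands as far as the opposite protospacer's inner boundary, and verify that the returning primer still meets the threshold. One weak side can leave copying linear.
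6. Incubate the DNA with guide-loaded Cas9 for 15 minutes to open the sites. Amplify for 90 minutes with 50 nM of each primer and 8 µM gene 32 protein. The basic 2 µM is quadrupled because genomic DNA contains long single-stranded regions.
7. Detect the amplicon's center with capture and reporter peptide nucleic acid probes, because primer dimers accumulate when template is scarce. Two gel bands about 20 bp apart can be normal.
8. Include haddock, pollock and a cod reaction lacking Cas9. None should yield specific product.

The blockage is inferred and the threshold empirical, so compare overhang lengths after changing enzymes or temperature. The reasoning lapses if Cas9 is removed first. Heavily degraded DNA, as in canned fish, is untested.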